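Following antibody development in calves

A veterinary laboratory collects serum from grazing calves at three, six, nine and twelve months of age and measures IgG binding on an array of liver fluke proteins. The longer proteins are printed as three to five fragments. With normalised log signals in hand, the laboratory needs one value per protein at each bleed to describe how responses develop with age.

Check whether each protein's fragments move together before combining them. Correlate fragment pairs across bleeds within each calf, average over pairs and calves, and plot every fragment against age. If one stays high and flat while others change, average all the log signals, including the bright one, using the same fragments throughout. Taking the maximum would follow only that fragment, which may already be saturated, and hide the developing responses. Confirming that the same fragment always ranks first offers no protection, because a fragment stuck at its ceiling does exactly that.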